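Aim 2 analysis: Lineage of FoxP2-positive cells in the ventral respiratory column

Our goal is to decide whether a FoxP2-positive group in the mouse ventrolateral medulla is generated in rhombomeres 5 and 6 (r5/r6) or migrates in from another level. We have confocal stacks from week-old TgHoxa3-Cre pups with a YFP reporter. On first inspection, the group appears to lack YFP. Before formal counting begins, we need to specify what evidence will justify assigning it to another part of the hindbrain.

We will exclude r5/r6 only if MafB-Cre, with coverage verified, also leaves the group unlabeled. TgHoxa3-Cre misses caudal r6, whereas MafB-Cre includes it. Each line, plus Egr2-Cre, will be crossed to the YFP reporter. Since the boundaries are sparsely documented, we will map them at E11.5 against the Egr2-Cre r5 stripe. We will then calculate the YFP-positive fraction of the group per pup. Labeling with every driver indicates r5, and labeling with all but Egr2-Cre indicates rostral r6. MafB-Cre labeling alone suggests caudal r6, provided late Cre expression is excluded.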